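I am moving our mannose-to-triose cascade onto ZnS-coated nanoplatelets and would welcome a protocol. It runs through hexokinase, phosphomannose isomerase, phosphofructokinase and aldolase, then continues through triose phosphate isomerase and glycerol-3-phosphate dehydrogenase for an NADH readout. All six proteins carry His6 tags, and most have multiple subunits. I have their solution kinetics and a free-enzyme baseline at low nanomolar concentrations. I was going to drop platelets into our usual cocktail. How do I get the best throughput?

Keep the six stocks separate. Multisubunit tagged proteins tie platelets together almost as soon as they meet, so the pipetting sequence probably shapes the clusters. Following the pathway tends to give the most flux, a cocktail less, and the reverse sequence least. The structural explanation is unconfirmed and experience differs among groups, so measure your own gain.

1. Begin with platelets in buffer. Add hexokinase, mix gently and wait 10 minutes. Do likewise for each subsequent enzyme, finishing with the dehydrogenase.
2. Alongside, alternate one-sixth portions of platelets with successive enzymes, platelets first, with 10 minutes between additions. This gives an extra improvement on quantum dots, though it remains unproven on your material.
3. Prepare your cocktail with and without platelets at the same enzyme concentrations. After an equal final incubation, add mannose and cofactors to all four preparations. Measure in triplicate with the shaker off, and carry the winner forward.
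4. Vary platelet concentration while holding protein fixed. Bracket roughly 1 nM, since more particles enlarge clusters but an excess may precipitate.
5. Remeasure each enzyme's kinetics on platelets, because binding accelerates some. Simulate the cascade with those constants to select ratios.
6. Plot NADH consumed and extrapolate the linear phase to the time axis. Compare that lag with the unchanneled prediction, τ = Σ Km,j/(Vj − v0), summed over downstream enzymes with Michaelis constants Km,j and maximum rates Vj. The hexokinase rate, v0, must be below every Vj. A shorter lag supports channeling.
7. Challenge the clusters with a soluble enzyme that steals an intermediate, which should hurt them less than it hurts free enzymes. Pooling separately loaded platelets just before assay should reduce flux.

Look for the advantage at early times. Should a weakly driven step stall with its substrate far below Km, divide the pathway there, purify that intermediate and deliver it concentrated to a second set of clusters.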